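Dear colleague,

Would you expect more quencher to act more slowly? When lysine hydrochloride is added to stop glutaraldehyde cross-linking, coloured product forms fastest at a middling concentration. A great excess slows it, probably through the salt that comes along. Turning up one thing can also turn up something that opposes it.

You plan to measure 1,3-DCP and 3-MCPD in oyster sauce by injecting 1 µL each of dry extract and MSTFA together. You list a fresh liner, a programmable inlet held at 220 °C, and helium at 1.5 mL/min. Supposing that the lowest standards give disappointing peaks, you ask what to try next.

Your plan already pushes a reaction hard, and the instinct will be to push harder. If you're beyond the optimum, that only strengthens the opposing effect.

Read heat for lysine, and reagent loss for salt. MSTFA boils near 130 °C and is probably carried off before silylation finishes. Going hotter could leave you blaming the detector. The slowed quench catches up overnight, but your reaction gets no second chance.

I would go cooler, to keep MSTFA in the liner. Response can be greatest around 100 °C, even though apparent yields stay near 35–45%. Next, start at 60 °C and ramp at 2 °C/s to 250 °C, staying splitless for 120 seconds. That can give about 85% for 1,3-DCP and half for 3-MCPD. Other groups don't all agree, so test both against 220 °C, with four injections each, and let the weaker analyte's area and precision decide.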